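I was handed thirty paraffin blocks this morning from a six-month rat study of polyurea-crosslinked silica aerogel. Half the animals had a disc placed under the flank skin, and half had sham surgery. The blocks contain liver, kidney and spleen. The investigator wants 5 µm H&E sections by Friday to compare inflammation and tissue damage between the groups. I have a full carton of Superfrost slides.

Does the aerogel change my choice of slide? It would if I were cutting through the implant. That material survives processing but readily slips off Superfrost, silane and poly-L-lysine early in staining, so I would use egg albumin-coated glass to keep it in place.

These blocks, though, hold organs well away from the flank discs. My sections will contain no slice of implant to lose. I'll mount them on the Superfrost slides, run our normal H&E and send them for the usual comparison of implanted and sham animals.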